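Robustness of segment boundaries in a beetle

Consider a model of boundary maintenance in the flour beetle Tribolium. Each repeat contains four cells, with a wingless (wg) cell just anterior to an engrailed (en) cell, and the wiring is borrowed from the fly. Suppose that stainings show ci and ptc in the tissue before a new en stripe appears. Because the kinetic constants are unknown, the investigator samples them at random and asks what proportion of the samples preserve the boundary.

Such a proportion arises from many simulations, each running from a chosen start into one of several stable states. It therefore reflects the start as well as the wiring. If regulators already present in the tissue begin at zero, WG can activate en before its repressor CN accumulates, and feedback locks in the error. Expect the proportion to be depressed, possibly severalfold.

Construct the start afresh for every sample. The second and third steps matter most.

1. List the species present at the starting stage, here ci, CI, CN, ptc and PTC. Exclude anything truly absent or whose induction is being tested.
2. Write their equations for one cell with EN and HH at zero, and solve for the levels at which all five derivatives vanish. Use a root finder, since oscillations make an integration endpoint unreliable. Try several guesses to check uniqueness.
3. Give these levels to every cell outside the en stripe, including wg cells. Leave them at zero in en cells, where EN represses ci.
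4. Set wg and WG to their scaled maximum of 1 in one cell per repeat, and en and EN to 1 in its posterior neighbor. Everything remaining, including hh, starts at zero.
5. Optionally, solve the linear WG transport and decay equations for steady state with wg held at 1 in its stripe. Expect little further gain.

Next, compare steady levels with the half-maximal constants K. Intracellular WG must exceed K for wg autoactivation in the wg cell and stay below it next door, counting imported WG. Extracellular WG at the en cell must exceed K for en activation. CN in cells lacking EN must exceed K for en repression. If many samples pass yet fail in simulation, suspect the start.

Support for this procedure comes from one fly model, so run both starts on identical samples and report both proportions. A steady state only approximates early expression, and beginning nearer the target makes the task easier.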